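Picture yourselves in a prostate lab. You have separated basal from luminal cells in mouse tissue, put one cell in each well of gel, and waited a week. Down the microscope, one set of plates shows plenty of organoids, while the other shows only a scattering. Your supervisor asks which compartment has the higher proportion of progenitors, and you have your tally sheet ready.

Before you answer, ask what a blank well means. Perhaps nothing grew. Or perhaps a dozen cells are hiding there, several of them able to found colonies. Your tally treats these alike, so it penalizes whichever population makes smaller clones. In mammary luminal cells, that costs you about half the progenitors. For prostate, you must measure the loss yourselves.

So note what you see, keep the cultures alive, and dissociate each well into its own secondary colony assay, under conditions that suit both lineages. Do include the blank wells, because that is where the missing progenitors would be. Plate those whole, along with the small clones, and dilute the big ones.

Then bring your supervisor two numbers. How often was a founder productive? That is wells giving colonies divided by wells tested. How productive was it? That is colonies divided by the fraction plated, summarized as a median with its distribution. Populations can match on the first and differ severalfold on the second. Your tally alone supports only a frequency of visible organoid formation.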